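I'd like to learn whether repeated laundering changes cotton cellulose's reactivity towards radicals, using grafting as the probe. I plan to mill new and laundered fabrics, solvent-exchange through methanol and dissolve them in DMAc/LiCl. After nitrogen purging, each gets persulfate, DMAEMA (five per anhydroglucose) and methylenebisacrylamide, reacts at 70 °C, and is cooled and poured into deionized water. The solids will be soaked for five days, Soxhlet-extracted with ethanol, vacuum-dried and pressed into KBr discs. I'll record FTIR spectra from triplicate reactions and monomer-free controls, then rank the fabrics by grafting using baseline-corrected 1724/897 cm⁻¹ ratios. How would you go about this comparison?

The band at 1724 cm⁻¹ reports DMAEMA ester groups whether or not they are bonded to cellulose, so the comparison depends on what else absorbs there and what survives washing. Laundering could introduce carbonyls through oxidation or residues, but the monomer-free controls should reveal these. The 897 cm⁻¹ reference is sensitive to cellulose order, although dissolving and regenerating every sample alike should largely even that out. Dissolution also erases differences in fibre accessibility, so the probe addresses changes in the chains themselves, which is a reasonable reading of the aim.

The extraction is harder to defend. Treating retained polymer as grafted works for linear polymers, because unattached chains dissolve and wash away. Methylenebisacrylamide removes that property. Persulfate initiates DMAEMA polymerisation directly in solution, and the crosslinker can join those chains into an insoluble network without any radical forming on cellulose. That network would be collected with the cellulose and entangled in it. Five days in water and an ethanol Soxhlet would swell it but not remove it.

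With five monomers per anhydroglucose, even modest conversion could give a strong ester band. The ratio would then largely track network yield and recovery, making the fabrics appear identical, or different for reasons unrelated to grafting. Monomer-free controls cannot expose this because they form no polymer, and triplicates would simply reproduce it.

The ranking as planned is therefore very likely to be uninterpretable as radical reactivity, and the comparison should be run with two changes. Omit methylenebisacrylamide, so that ungrafted polymer remains extractable. Then add a control for each fabric in which DMAEMA is polymerised separately, quenched, mixed with the dissolved cellulose and taken through the same precipitation and washing. Rank the fabrics only on ester signal clearly above that control, which estimates how much polymer is retained without grafting.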